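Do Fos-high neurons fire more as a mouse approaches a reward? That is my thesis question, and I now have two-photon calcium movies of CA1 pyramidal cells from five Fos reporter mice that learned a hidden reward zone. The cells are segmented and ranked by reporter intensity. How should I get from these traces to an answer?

Most people would infer spikes with common settings and compare the means. That probably shortchanges Fos-high cells: in slices, their transients are smaller per spike, though kinetics and intrinsic electrophysiology are similar. Matching estimates would thus suggest more spikes or altered patterning. This is unconfirmed during behaviour, and your preparation needs its own check. Image both cell types while evoking known spike counts in current clamp. If responses are roughly linear, divide each group's integrated ΔF/F per second during approach by its own integrated signal per spike, then take the high-to-low ratio.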